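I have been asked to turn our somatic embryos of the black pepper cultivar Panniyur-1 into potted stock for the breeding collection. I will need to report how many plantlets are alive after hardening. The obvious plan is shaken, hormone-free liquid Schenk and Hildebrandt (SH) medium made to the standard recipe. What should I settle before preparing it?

The sugar needs settling first. In Karimunda and Sreekara pepper, conversion in the usual 3% sucrose gives weak taproots, and about half the plantlets die during hardening, even after a rooting passage. With 3% glucose, taproots are thick and branching and nearly all survive. The advantage is untested in Panniyur-1, but glucose is a reasonable first choice. Embryos barely multiply in it, so I will bulk up on 1% sucrose, convert for 30 days in liquid SH with 3% glucose, and pot straight from the flasks.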